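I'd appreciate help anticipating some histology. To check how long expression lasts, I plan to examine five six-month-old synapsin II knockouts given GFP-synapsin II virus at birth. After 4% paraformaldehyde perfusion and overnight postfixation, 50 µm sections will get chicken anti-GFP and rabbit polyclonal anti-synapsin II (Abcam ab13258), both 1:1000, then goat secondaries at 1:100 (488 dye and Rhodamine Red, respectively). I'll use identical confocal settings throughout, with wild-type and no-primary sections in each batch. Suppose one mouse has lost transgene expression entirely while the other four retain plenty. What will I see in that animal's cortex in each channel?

I start from what this mouse has left: no endogenous synapsin II and no fusion protein, so neither primary has its intended target. Reading lost staining as lost expression assumes that the antibodies are selective in fixed tissue and that the tissue itself is fairly dark.

Antibodies are often characterised on blots or wild-type brain, where cross-reaction with another presynaptic protein can be hard to spot. This cortex still contains abundant synapsin I, so I wonder whether the polyclonal could recognise it. Neither wild-type nor no-primary sections would reveal that. To mimic retained expression, though, the cross-reaction would have to approach the signal in four strongly expressing animals. Antibodies intended to distinguish synapsins are generally directed at their divergent regions, and nothing here suggests such poor selectivity. I can't vouch for this lot, but faint background seems likelier than convincing staining, and GFP provides an independent check. An uninjected knockout section would establish the true baseline.

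I also consider age, since staining that looks clean in cultures or young brain can pick up lipofuscin in older tissue. At six months I'd expect a modest scattering of granules, mainly in cell bodies and visible in both channels. They would also appear in no-primary sections, and would look quite different from dense synaptic labelling.

So I expect that animal's cortex to be essentially dark in both channels. Green should resemble wild-type cortex stained for GFP, with no labelled terminals or processes. Red should be near the no-primary level, perhaps with a little more haze, and lack the fine neuropil puncta of wild type. The other four should show overlapping green and red puncta in transduced areas. If red puncta did persist without green, I'd check the uninjected knockout before calling them synapsin II.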